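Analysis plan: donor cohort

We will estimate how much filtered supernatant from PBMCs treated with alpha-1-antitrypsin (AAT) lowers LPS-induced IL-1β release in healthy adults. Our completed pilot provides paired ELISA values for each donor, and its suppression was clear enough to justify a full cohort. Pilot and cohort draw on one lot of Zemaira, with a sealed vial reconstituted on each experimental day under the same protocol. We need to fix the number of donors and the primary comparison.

The natural first move is to calculate the sample size from the pilot's paired differences, and here that is correct. Carrying an effect size forward fails when the preparation or stimulus changes. Suppression tracks AAT's free Cys232 thiol, which is plentiful in Zemaira, purified with a reducing step, and scarce in Prolastin, from which little or no effect is expected. ATP-triggered release ranks the forms the other way round. A switch would therefore call for thiol measurements first. Our pilot shares its lot, handling and stimulus with the cohort, so we will proceed as usual.

1. For each pilot donor, we will take the natural logarithm of the ratio of IL-1β with AAT-treated-cell filtrate to IL-1β with untreated-cell filtrate. We will calculate the mean, d, and standard deviation, s.
2. For 80% power at a two-sided 5% level, we will start from n = 7.85 × (s/d)² and refine it using the t distribution. Because small pilots are imprecise, we will use an upper confidence limit for s and allow for failed cell isolations.
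3. As before, PBMCs will receive 4 mg/ml AAT for 30 minutes without serum, and supernatants will pass through a 3 kDa filter. Fresh PBMCs will then spend six hours in filtrate with 1 µg/ml LPS.
4. Each donor's conditions will share an ELISA plate, including the untreated-cell, oxidized-AAT and cell-free AAT controls. Suppression by the cell-free control will be reported as possible product carryover.
5. We will average technical replicates so that the donor is the unit of analysis, and apply a paired t test to log-transformed secreted IL-1β.
6. We will report percentage suppression as 100 × (1 − exp(mean log ratio)), with its 95% confidence interval and every donor's values.

The conclusion will apply to this lot in this assay.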